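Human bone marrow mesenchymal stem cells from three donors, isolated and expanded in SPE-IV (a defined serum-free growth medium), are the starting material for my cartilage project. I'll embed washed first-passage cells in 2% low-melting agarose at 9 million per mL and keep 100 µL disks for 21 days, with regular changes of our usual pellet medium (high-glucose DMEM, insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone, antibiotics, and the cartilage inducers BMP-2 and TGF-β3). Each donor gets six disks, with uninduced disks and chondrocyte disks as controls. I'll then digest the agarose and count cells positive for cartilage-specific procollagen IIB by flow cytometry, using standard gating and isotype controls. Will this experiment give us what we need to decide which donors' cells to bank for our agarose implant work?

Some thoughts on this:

Pellet medium was designed for cells packed tightly together, where cadherin contacts, accumulated matrix and concentrated secreted factors all support survival. At 9 million per mL, each disk holds 900,000 cells spaced roughly 50 µm apart, so few will touch, and agarose offers no integrin attachment. Chondrocytes tolerate this, and serum-expanded stem cells often do too. These cells, however, have been raised entirely in SPE-IV. Washing and embedding will remove their accustomed growth factors and their anchorage at once, leaving insulin and the inducers to sustain them until they build a matrix. That creates a risk of extensive early death in all three donors.

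The controls would not clearly expose the cause. Chondrocytes could thrive, while uninduced disks would be negative whether alive or dead. A percentage measured among a few survivors could then make a poor donor look good, or make a medium problem look like three poor donors.

Nutrient supply is less worrying. A disk a few millimeters thick at this density has much lower demand per volume than a pellet, and both glucose and the inducers diffuse through 2% agarose. The marker is also suitable, because procollagen IIB is specific to differentiated chondrocytes, and its intracellular pool remains with the cells when the gel is digested.

As written, the experiment may not support a banking decision. Poor survival is far from certain, but it is plausible enough to check before committing first-passage cells for three weeks. First run a few small disks from each donor in pellet medium and in SPE-IV supplemented with ascorbate, dexamethasone and both inducers, with live/dead staining on days 2 and 7, and use the supplemented SPE-IV if it rescues survival. Then, in the full experiment, include a fixable viability dye and counting beads, so that donors are ranked by living procollagen IIB-positive cells per cell embedded.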